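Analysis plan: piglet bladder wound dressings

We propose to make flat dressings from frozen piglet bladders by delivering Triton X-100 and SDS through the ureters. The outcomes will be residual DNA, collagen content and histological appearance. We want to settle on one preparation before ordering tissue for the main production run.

In thawed rat bladders, filling with detergent leaves two to three times as much DNA per wet weight as draining through a cut apex, along with considerably less collagen and glycosaminoglycan. We therefore will not assume that distension helps. Whether the same holds in an animal as large as a piglet is an open question, so drainage will be our primary comparison.

A few bladders will have the apex excised, and a few will be allowed to fill. All will share one schedule, borrowed from the rat and possibly needing adjustment for thicker walls. Both ureters will be perfused at 3 ml/min, using 1% Triton X-100 for 6 hours, then deionized water for 1 hour, then 1% SDS for 2 hours, before thorough washing.

We will report DNA and collagen per dry weight, because unequal water content could alter the apparent difference. Sections will be examined for DAPI signal and wall thickness, although thinning alone will not count as lost matrix.

If opening gives lower DNA and better preserved collagen, production bladders will have the apex excised. Otherwise we will perfuse them whole.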